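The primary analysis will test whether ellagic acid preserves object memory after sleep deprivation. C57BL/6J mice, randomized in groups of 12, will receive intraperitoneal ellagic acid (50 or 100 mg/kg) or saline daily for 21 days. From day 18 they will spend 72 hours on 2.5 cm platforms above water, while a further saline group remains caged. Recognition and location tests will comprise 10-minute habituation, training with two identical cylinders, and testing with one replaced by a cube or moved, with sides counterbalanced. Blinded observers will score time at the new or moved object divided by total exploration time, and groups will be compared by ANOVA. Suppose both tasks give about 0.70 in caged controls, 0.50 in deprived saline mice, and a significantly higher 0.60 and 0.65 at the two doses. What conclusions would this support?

Let's imagine that these numbers appeared without any benefit to memory, and work backwards. We might suspect activity, since deprivation or ellagic acid could change how much the mice move. But our score is a proportion, so halving exploration of both objects leaves it unchanged. To produce 0.50, the deprived mice would have to explore so little that they scarcely learned the objects or sampled them at test. Such a collapse is unlikely to pass unnoticed, and we can check it in the exploration times. A modest activity change would hardly give an ordered recovery in both tasks.

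Could treated mice simply prefer cubes? Counterbalancing sides wouldn't reveal that, but the location task uses identical cylinders and gives the same pattern, so shape cannot explain both results.

Then we come to the platforms, which chiefly remove REM sleep but also bring confinement, wetting and stress. Caged controls experience none of this, so some of the deficit could well come from stress. However, treated and saline mice share those conditions, so this limits our account of the mechanism while leaving the treatment comparison intact.

We can conclude that platform sleep deprivation reduced recognition and location performance to chance, and that ellagic acid at both doses partly preserved it, recovering about half and three-quarters of the deficit. The ordering suggests dose dependence, although that needs a direct comparison of the doses. The results support the primary hypothesis in this model, without establishing full restoration, a mechanism, or a benefit specific to sleep loss.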